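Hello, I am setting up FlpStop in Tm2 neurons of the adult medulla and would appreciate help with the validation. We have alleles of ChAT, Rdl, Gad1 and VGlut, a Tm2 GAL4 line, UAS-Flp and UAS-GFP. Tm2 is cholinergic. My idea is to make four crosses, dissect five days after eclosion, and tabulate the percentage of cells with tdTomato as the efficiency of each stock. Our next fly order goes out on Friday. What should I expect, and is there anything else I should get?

Add nSyb-GAL4 to Friday's order, because two of your alleles may label no Tm2 cells even if the stocks are perfect. The tdTomato has its own UAS, but it lies within the targeted gene and can stay dark despite GAL4 and Flp, apparently where that locus is silent. Your table could therefore condemn good stocks.

1. Check each host gene against Tm2 transcript data or staining. Cholinergic identity predicts ChAT expression and argues against Gad1 and VGlut. Look up Rdl separately, since cholinergic cells can express this GABA receptor.
2. Write down a prediction for each pairing. Expect roughly 70–95% labelling for ChAT, and for Rdl if it is expressed. Expect few or no red cells for Gad1 and VGlut.
3. Make your four crosses with UAS-GFP included. In each brain, divide double-positive cells by GFP-positive cells. Head that column "fraction labelled", because it is only a lower bound on inversion.
4. At the same time, cross Gad1 and VGlut to nSyb-GAL4 with UAS-Flp, and do likewise for any other allele that proves dark. A working allele should give its own reproducible pattern, with many neurons left unlabelled.
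5. Stain the ChAT cross alongside the others as the positive control for your Tm2 driver and Flp. If it fails, check the driver, Flp and staining first.
6. Interpret each dark pairing using both controls. If ChAT labels Tm2 and the dark allele labels neurons with nSyb-GAL4, record a valid zero specific to that locus in Tm2. If the allele is dark with both drivers, examine the stock and cross.

The evidence for dark pairings comes from two loci in another cell type, Mi1, so your crosses will test these predictions. Silencing is unproven, and the cassette might instead fail to invert in those cells. If that distinction matters, sort the green cells and run orientation-specific PCR. Finally, red signal alone does not prove that the host gene is expressed.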